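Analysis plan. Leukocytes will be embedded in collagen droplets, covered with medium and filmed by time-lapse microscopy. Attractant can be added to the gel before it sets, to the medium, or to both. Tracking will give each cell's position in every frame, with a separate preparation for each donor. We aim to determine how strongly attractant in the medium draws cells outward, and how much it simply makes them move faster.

The usual analysis subtracts outward velocity in droplets with equal attractant inside and outside. Cells can still drift outward there, possibly because collagen adsorbs attractant and leaves a gradient, so subtraction may remove real chemotaxis. We will use those droplets for chemokinesis, calculated as their speed minus attractant-free speed. Chemotaxis will be outward velocity with attractant in the medium only, minus attractant-free outward velocity, which should be near zero. Attractant in the gel only should send cells inward. Because evidence for the drift is limited, we will measure and report it separately.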